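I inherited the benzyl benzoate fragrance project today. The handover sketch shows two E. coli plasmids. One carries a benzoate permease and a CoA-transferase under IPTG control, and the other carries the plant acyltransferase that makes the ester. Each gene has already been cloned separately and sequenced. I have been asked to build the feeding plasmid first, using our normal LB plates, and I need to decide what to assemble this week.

Two genes sounds easy, but what will a cell holding only those two do? It will import benzoate and attach CoA to it, with nowhere for the product to go. Leaving out IPTG won't fully silence the genes, and leaving out benzoate won't remove related traces from yeast extract. There is so little CoA in a cell that a slow, one-way drain could matter. I should go through every planned intermediate looking for that same combination.

So I need something that gives the CoA back. My first choice would be our own acyltransferase, but it needs benzyl alcohol, which I can't count on the cloning host to supply. Biphenyl synthase uses malonyl-CoA, which E. coli makes anyway. Its sluggishness needn't matter against such a small influx, although I'll have to watch for side product later.

The thing I must get right is placement. The synthase goes on the feeding plasmid itself, no later than the reaction that brings permease and transferase together. Three genes may well be easier to get than two. If I later use a pathway enzyme instead, having it on both plasmids should be acceptable.

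I can try the original design alongside, but if it keeps coming back broken, I won't go on picking colonies. Plating it on both defined medium and LB would tell me more. Neither defined medium nor stronger repression is a proven fix. The CoA explanation is itself unmeasured, and I have no success rate to budget from.

Finally, a healthy colony might just have a dead permease or transferase. I'll assay benzoyl-CoA formation, then run growth curves from zero to 10 mM benzoate, with and without IPTG, beside a strain lacking the permease. Extra sensitivity would point to working uptake, and seeing it without IPTG would tell me the promoter leaks.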